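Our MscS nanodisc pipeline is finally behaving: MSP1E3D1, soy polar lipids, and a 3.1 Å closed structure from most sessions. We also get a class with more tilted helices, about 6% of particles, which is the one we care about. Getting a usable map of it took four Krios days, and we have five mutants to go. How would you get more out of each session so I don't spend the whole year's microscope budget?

I'd enrich the tilted state before freezing by treating your discs with β-cyclodextrin, which removes lipid and mimics tension. Going from 6% to 30% would cut four days to about one.

- On wild type, try 10, 30 and 100 mM methyl-β-cyclodextrin for one hour to overnight. Repeat gel filtration, freeze promptly and compare class fractions from short screening collections.
- Check that the enriched class matches your existing map, because extensive extraction drives MscS toward a flattened, desensitized state.
- If discs aggregate or overshoot, try short-chain PC such as di-C10, which also favors tilted conformations.
- Also screen high-melting DSPC, mixed at room temperature before cold detergent removal. Despite its long chains, it favors flattened, expanded MscL, possibly because underfilled discs generate tension. It's untested for MscS, so check class fraction and homogeneity.

Use beam-image shift and live processing to stop once you have enough tilted particles, classifying against both existing maps. Keep a short untreated dataset per mutant, since treatment could mask shifts in occupancy.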